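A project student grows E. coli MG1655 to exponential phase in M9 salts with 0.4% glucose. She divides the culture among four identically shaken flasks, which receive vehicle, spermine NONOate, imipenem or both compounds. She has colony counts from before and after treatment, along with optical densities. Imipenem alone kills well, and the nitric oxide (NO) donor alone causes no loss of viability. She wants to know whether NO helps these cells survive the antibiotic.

**Question 1. The usual approach is to compare survival with and without NO in a single medium. When is that flawed?**

It misleads when a metabolically flexible bacterium is tested only in rich broth. Killing by imipenem appears to depend on the proton motive force (PMF), which NO lowers by inhibiting terminal oxidases. In rich broth, E. coli seems to sustain PMF through fermentation or alternative electron acceptors, so it may keep dying at a donor dose that would protect it elsewhere. A negative result in broth therefore calls for repeating the same dose in minimal glucose medium, with an uncoupler as a positive control and a measurement of membrane potential.

**Question 2. Does that flaw affect her experiment?**

It does not. Her cells were grown and treated in M9 with glucose, so no rich broth was present to hide an effect. Her controls also show that there is killing to prevent and that the donor is not itself lethal. She can answer her question with the counts she already has.

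**Question 3. How should she analyze and report them?**

First, she converts each count to colony-forming units (CFU) per mL, allowing for dilution and plated volume. Second, she calculates survival in each flask as S = final CFU / initial CFU. Third, she calculates protection as log10(S with both / S with imipenem alone). Zero means no protection, and one means tenfold better survival. Fourth, she does this for each independent repeat and reports the mean and its uncertainty.

A consistently positive value shows protection, while values tightly grouped around zero show little effect at this dose. Her conclusion should name the strain, doses, exposure time and medium. She should also show the optical densities, because growth arrest could contribute to protection and colony counts alone cannot identify the mechanism.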